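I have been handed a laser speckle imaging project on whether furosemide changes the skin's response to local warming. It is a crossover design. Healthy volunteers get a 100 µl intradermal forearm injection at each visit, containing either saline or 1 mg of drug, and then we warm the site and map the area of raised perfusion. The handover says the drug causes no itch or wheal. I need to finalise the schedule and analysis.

Simply comparing visits would credit warming with any dilation my injection caused. Skin can flare without itching or whealing. On laser Doppler, this saline volume gives about 3 cm², and this dose roughly doubles it. Findings vary between labs, so I must check that on our speckle camera.

I will add an injected, unwarmed site at each visit and image it on the same schedule, starting before injection. For each person I will calculate (drug warmed − saline warmed) − (drug unwarmed − saline unwarmed), treating it as approximate because areas overlap.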